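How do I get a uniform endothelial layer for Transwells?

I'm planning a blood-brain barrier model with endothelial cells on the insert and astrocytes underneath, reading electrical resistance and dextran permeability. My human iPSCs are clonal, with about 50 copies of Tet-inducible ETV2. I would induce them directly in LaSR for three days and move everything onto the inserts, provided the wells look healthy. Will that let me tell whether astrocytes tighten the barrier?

A quick run could tell you that astrocytes do nothing, when the layer actually leaks because much of it isn't endothelium. With your type of line, LaSR may give only about one CD31+CD144+ cell in three. mTeSR does better, and straight DMEM/F12 does better still, at over nine in ten. Don't enrich it with insulin, which costs purity.

Different groups get different results here, so check your clone before using any inserts. Plate on Matrigel at 100,000–300,000 cells/cm², keeping all wells alike and almost confluent a day later. Apply 1 µg/mL doxycycline in LaSR, straight DMEM/F12, and DMEM/F12 with insulin. After three days, get the double-positive fraction by flow and work out endothelial cells per iPSC plated.

Cell numbers go down during induction, so don't pick the winner by appearance. You make up the loss by replating on collagen IV in hECSR, meaning human endothelial serum-free medium plus 2% B-27 and 20 ng/mL FGF2.

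If straight DMEM/F12 wins on purity with enough cells for your inserts, use it. If not, stick with LaSR and sort before seeding.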